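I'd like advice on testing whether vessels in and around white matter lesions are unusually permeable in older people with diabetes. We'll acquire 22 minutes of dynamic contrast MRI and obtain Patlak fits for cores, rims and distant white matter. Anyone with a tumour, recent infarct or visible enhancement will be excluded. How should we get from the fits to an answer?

The familiar objection is that Patlak assumptions fail with fast leakage, but your exclusions remove those cases. What remains is that one number will respond to two kinds of change. Passage through any wall depends on how much wall there is and how readily it lets things through, and the total can't say which has altered.

Your slope thus merges vessel surface with permeability. Additional surface in a rim could mimic injury, while vessel loss in a core could mask it.

Keep each fit's intercept, plasma volume (vp), and report it for all three regions. Published directions for cores and rims are inconsistent, so establish your own. Estimate the within-person slope contrasts first alone and then with vp as a covariate, and present them side by side with confidence intervals. Don't read a contrast lost in the second model as normal permeability. Fewer, broader vessels store more plasma per unit surface, so adjustment can cancel a true increase.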